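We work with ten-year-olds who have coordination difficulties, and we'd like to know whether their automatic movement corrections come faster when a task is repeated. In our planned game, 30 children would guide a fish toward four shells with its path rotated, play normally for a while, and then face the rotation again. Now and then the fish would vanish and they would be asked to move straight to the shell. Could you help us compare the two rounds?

Take the vanishing-fish trials out of the learning blocks. In adults, interleaved trials like these can rise sooner on a second exposure even as the final aftereffect gets smaller. The early advantage rests on marginal results assessed after the fact. Whether children behave alike is unsettled, so design as though they do.

After baseline reaches with and without the fish, make it swim 15° off the shell regardless of hand direction. Explain that they cannot steer it and should always move straight to the shell. This clamp tracks recalibration without making a child swap rules from trial to trial.

End both rounds with ten fish-free cycles of four reaches. Between rounds, reverse the clamp until median hand direction stays within 5° of the shell for six cycles, then give at least 30 normal cycles. Compare cycles 3–7 for speed and the first fish-free cycle for the aftereffect.

Normal feedback itself weakens later adaptation in adults, so a smaller second response should not be blamed on the children's difficulties. Randomly assign 15 of your children to matched normal play before their first clamp, and compare the others' second round with that.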